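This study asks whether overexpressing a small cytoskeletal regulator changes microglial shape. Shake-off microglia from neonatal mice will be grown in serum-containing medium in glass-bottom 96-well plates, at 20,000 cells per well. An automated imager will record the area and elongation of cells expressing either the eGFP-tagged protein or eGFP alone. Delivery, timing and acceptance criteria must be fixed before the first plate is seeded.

**Delivery and endpoint.** Both constructs will be supplied as single-stranded, CBh-driven AAV-DJ and imaged 48 hours after addition. This catalogue capsid expresses in such cultures within one to two days. The customary week would overrun our four-day culture window, and neither mRNA nor a specialized capsid should be necessary.

**Dose.** Volume equals cell number times 5 × 10^4 genomes per cell, divided by titer. Each well therefore receives 2 µL of a stock at 5 × 10^11 genomes/mL.

**Acceptance.** Support comes from one laboratory, and experience elsewhere is mixed. We will therefore count fluorescent cells at one-third, one and three times the dose for each lot. Detection thresholds will be set against untreated wells, because expression should be uniform but weak. Virus-only wells carrying eGFP should match untreated wells for Nos2, Ptgs2 and Il1b, with LPS as the positive control. Passing does not exclude an interferon response.

**Comparison.** Shape measurements will be averaged by construct within each independent culture, and the paired differences reported with confidence intervals.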